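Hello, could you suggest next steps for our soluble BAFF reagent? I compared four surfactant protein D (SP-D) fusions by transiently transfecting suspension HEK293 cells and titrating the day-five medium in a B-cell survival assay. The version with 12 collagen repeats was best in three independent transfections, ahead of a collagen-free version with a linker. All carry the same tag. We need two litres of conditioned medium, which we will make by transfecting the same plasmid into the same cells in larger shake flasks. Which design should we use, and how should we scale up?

Use the version with 12 collagen repeats. I would hesitate over such a winner if it had been screened by transfecting poxvirus-infected cells and was then going into the viral genome. That move can sharply reduce expression of collagen-containing SP-D fusions, which makes a collagen-free virus worth building in parallel. Your protein comes from transient plasmid transfection at both stages, so your comparison already represents production. An ordinary scale-up is appropriate.

1. Confirm that you ranked the designs by the dilution giving a fixed response on the rising part of the survival curve. Freeze aliquots of the winning supernatant as a reference.
2. Prepare enough low-endotoxin plasmid for a pilot and the whole batch, and verify its sequence.
3. Transfect one flask at the intended working volume. Keep cell density, DNA per millilitre, reagent ratio and medium unchanged, and use a fill level and shaking speed that give adequate aeration. Include a small empty-plasmid culture as a negative control.
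4. Harvest on day five, record viability and clarify the medium. Titrate it beside the reference and the control. If you plan to filter or freeze the batch, test a sample after that treatment too.
5. If activity is within your normal assay variation, proceed. If it is low, run a reducing immunoblot for the tag. A weak band should send you to transfection efficiency and culture conditions, whereas a normal band suggests trouble with assembly or handling.
6. Transfect enough flasks for two litres plus handling losses. Pool the clarified harvests and freeze single-use aliquots.
7. Thaw one aliquot, titrate it and label the batch with its working dilution.

There is no need to carry the collagen-free design through production. Keep its plasmid in the freezer and put your effort into the winner.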